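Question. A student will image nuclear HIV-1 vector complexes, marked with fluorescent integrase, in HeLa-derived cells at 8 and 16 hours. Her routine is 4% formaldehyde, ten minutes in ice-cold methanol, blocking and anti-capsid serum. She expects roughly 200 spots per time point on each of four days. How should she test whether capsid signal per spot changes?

Model answer. A stain can understate a protein whose partners stand in the antibody's way, and nuclear capsids have such a partner in CPSF6. To mislead, the masking must survive sample preparation. In SupT1 and primary CD4+ T cells it does, imitating capsid loss unless displacement with PF74 is combined with methanol extraction.

Her cells are HeLa-derived, where methanol alone is sufficient, and her routine includes it. She can proceed as planned.

She should outline spots in the marker channel, normalise their intensities to identically stained particles on the glass, and average each time point within each day. She should then test the four paired differences and report their confidence interval.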